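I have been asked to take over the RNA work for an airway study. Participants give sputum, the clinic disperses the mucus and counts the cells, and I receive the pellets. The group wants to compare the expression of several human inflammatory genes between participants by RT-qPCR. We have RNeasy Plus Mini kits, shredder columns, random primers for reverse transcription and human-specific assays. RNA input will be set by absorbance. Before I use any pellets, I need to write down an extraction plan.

The detail that stands out is that these pellets come from sputum, so they contain bacteria as well as human cells. Tough bacteria probably survive the lysis buffer, and the gDNA eliminator column captures only released DNA. A shredder reduces viscosity but is not designed to break bacterial walls. I could therefore end up with substantial bacterial DNA in my RNA. Human-specific primers will not protect me, because that DNA inflates absorbance, making me load too little RNA, and may compete for reagents during random priming.

DNase is a poor fallback, since clearance can take many rounds and the RNA degrades along the way. I need to break the bacteria before the column.

1. I will divide the cells into aliquots of about one million.
2. I will add 350–600 µL of Buffer RLT Plus, allowing for liquid retained by the beads.
3. I will vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. This is the essential step, and 3 mm glass beads can leave DNA behind.
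4. I will centrifuge at 12,000 × g for 1 minute.
5. I will pass the supernatant through the gDNA eliminator column and purify RNA from the flow-through without DNase.

The evidence is limited to a little work in stable COPD, so I will first process split samples with and without beads. After testing my polymerase without template, since some enzymes carry bacterial DNA, I will run universal bacterial PCR on RNA that has not been reverse transcribed. No band means undetectable DNA, though not necessarily none.

Bacterial RNA will remain and confound integrity numbers. Instead, I will amplify about 75 and 400 bp of one human housekeeping transcript and calculate ΔCt = Ct(long) − Ct(short). Provided the efficiencies are comparable, a larger gap means more degradation.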